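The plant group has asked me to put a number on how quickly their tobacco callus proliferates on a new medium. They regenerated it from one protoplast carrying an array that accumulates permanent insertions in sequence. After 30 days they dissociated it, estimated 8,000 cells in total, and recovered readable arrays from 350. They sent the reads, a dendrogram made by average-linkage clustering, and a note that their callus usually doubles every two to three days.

Average linkage is UPGMA, and these are ordered, irreversible records from a clone of known age. What matters most, then, is that I don't treat their dendrogram as the true genealogy and fit new dates to it with an editing model. Doing so can return over twice the real growth rate, which would make an ordinary medium look wonderful. The suspected reason is that misgrouped cells leave their supposed ancestors with hardly any edits, dragging divisions back toward the protoplast.

Here is my order of work.

First, I'll have SciPhy in BEAST 2 infer branching and timing jointly, pinning the origin at 30 days and allowing tape-specific editing rates and unequal insertion probabilities. A thousand cells takes roughly a fortnight, so 350 should be manageable. I can thin them randomly at some cost in precision.

Second, should that prove too expensive, I'll make a UPGMA tree from order-aware distances and scale all its branches by 30 over the root height. Those times then stay fixed in a birth-death-sampling fit. This may date splits too early, and its interval leaves out tree uncertainty. It could also fail if the arrays saturated early or editing changed as the callus formed.

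Third, I'll leave the sampling fraction free, with a companion run held at 350/8,000. Imposing the counted value can distort growth, and wall digestion may well release some cells more readily than others. I'll read the fitted fraction only as an effective parameter.

Fourth, I'll quote r, the division rate less the death rate, with its interval, since division, death and sampling aren't individually recoverable.

Finally, I'll set exp(30r) against 8,000 and ln(2)/r against their usual two to three days. A model with changing rates must pass both tests too, as it could reach 8,000 through absurd early growth. The support for this advice is narrow and errors in callus could differ in size or direction, so those comparisons go in the report.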